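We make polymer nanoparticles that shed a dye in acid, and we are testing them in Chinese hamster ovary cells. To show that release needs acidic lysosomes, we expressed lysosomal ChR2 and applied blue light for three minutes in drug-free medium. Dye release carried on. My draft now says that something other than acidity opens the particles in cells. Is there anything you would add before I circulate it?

That draft would dismiss acid-triggered release when you may have made the lysosomes more acidic. Although ChR2 passes protons, it acidifies the lumen while V-ATPase is active and alkalinises it only under pump blockade.

Repeat with lysosomal NpHR3.0, a chloride pump, stimulated at 594 nm. In matching dye-free cells, coexpress lysosomal pHluorin and image with dim 488 nm light, looking for brightening over one to three minutes. This check matters because the directions are known only from HEK293T cells. Compare release rates once you have confirmed that pH rises.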